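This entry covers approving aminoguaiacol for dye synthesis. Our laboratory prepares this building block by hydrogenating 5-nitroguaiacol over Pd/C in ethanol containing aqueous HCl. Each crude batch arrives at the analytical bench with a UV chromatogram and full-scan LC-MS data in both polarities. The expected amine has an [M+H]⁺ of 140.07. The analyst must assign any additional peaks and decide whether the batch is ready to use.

Extra peaks arise from incomplete reduction, excessive reduction or reaction with the medium. HCl can supply chlorine even during hydrogenation, so checking only reduction products leaves a gap. The evidence comes from one phenolic morphinan, probably chlorinated on its phenol ring. For this electron-rich phenol, treat it only as a possibility to test.

1. Extract m/z 174.03 in positive mode first, because replacing hydrogen with chlorine adds 33.96. Negative mode can mislead through chloride adducts of the target.
2. Look for a coeluting 176.03 peak at about one-third the intensity, which indicates one chlorine. The pair should normally elute apart from the target.
3. Check for hydroxylamine (+16) and over-reduction (+2), since several impurities can coexist.
4. Isolate any chlorinated product and integrate its aromatic proton signals, because ring substitution removes one proton.
5. Purify affected batches before approval, since the chlorinated amine can also react downstream.
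6. If chlorination is found, replace HCl with acetic acid in later batches, because this removes the chlorine source.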